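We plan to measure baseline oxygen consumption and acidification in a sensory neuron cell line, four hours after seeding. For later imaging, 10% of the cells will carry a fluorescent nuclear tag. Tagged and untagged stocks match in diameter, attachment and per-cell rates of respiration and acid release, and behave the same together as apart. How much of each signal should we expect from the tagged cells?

Best answer: Many would ask whether the tag burdens metabolism, but your matching rates rule that out.

You want to read a share of activity from a share of cells, which can go badly wrong in neuronal cultures. In overnight adult rat dorsal root ganglion preparations, the 10% that are neurons can dominate both signals, probably because they are far larger than the rest. There, you would wash neurons out of sister wells and assay what remains before bothering to purify.

That imbalance requires one population to do more per cell than the other. Yours have the same size and the same rates, and attach equally well, so each cell carries equal weight. Simple proportion applies. Expect about 10% of the oxygen consumption and 10% of the acidification to come from tagged cells, and run the plate as planned.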